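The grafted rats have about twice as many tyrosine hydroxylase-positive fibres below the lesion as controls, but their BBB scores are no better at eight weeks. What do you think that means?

My best guess is that the graft increased catecholaminergic fibre growth or survival, but those fibres aren't what limits open-field walking. BBB depends heavily on spared white matter and other descending pathways. I'd consider these explanations in order:

1. The fibres aren't making useful connections. Check whether they reach the lumbar ventral horn and intermediate grey, with synaptic markers near locomotor neurons. Twice a very small number may also be too few, so compare with uninjured cord.
2. BBB is missing a modest benefit. The scale is nonlinear, and rats often plateau at the coordination step. If they can step, try BBB subscores, a horizontal ladder and gait analysis.
3. The fibres aren't descending axons. TH also labels sympathetic fibres entering along vessels, and graft-derived ones if your cells can make them. Dopamine beta-hydroxylase separates noradrenergic from dopaminergic fibres, but origin needs a graft marker or retrograde tracing.
4. Eight weeks is too early, which is most plausible with slowly maturing neural grafts. Follow any remaining rats to 12 weeks or longer.

Start with your existing sections: map the fibres, stain for serotonin, and plot BBB against fibre density and spared white matter within each group. If only sparing predicts the score, report increased TH innervation without detectable locomotor benefit, and consider pairing the next grafts with training.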